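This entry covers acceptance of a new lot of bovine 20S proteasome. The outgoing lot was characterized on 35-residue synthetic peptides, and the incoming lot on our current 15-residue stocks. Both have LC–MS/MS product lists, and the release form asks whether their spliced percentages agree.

The substrate lengths differ, and shorter peptides tend to give higher spliced shares despite fewer possible pairings.

1. Separate products retaining either original substrate end from internal products. Provisionally expect about half and 13% spliced, respectively, so extra end products inflate the total.
2. Exclude products sharing junctions with faulty precursors in undigested stock, because digested impurities mimic splicing and escape enzyme-free controls.
3. Compare lots within each class, ideally on one shared substrate, since sequence also matters.
4. Confirm decisive products with independently synthesized substrate, because impurities can go undetected.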